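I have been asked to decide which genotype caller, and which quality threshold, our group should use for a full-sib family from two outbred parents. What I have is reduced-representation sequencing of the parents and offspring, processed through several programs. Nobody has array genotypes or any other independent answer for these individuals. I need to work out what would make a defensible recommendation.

My first instinct is to filter hard and compare the segregating markers everyone found. But false heterozygotes mostly manufacture SNPs at monomorphic sites, which that comparison omits. One caller at its strictest setting could have tens of times more of them than another at a moderate one. I need every site.

After dropping unrelated or poorly sequenced individuals, repeats and fixed alternative sites, I'll require about 80% of individuals called following GQ filtering. Parental calls can fail, so the heterozygote fraction and minor allele frequency will define the classes.

Heterozygosity under 0.2 implies AA×AA, making any minor-allele call wrong. Over 0.8 implies AA×aa, making homozygous offspring and heterozygous parents wrong. In between, frequency up to 0.37 implies AA×Aa, where I count minor homozygotes and inconsistent parents. Higher frequency implies Aa×Aa, where I count homozygous parents.

I'll sweep GQ and compare these separate tallies at equal numbers of calls in the two intermediate classes. My recommendation must admit that falsely heterozygous offspring in those two classes go undetected.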